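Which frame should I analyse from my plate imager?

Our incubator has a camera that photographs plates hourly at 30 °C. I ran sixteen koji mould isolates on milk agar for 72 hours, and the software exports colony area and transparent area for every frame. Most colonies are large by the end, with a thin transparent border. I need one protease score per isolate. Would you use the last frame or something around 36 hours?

Possibly neither. Aspergillus oryzae can advance over agar as quickly as it clears it, so your software sees only the uncovered remainder. A vigorous secretor could score zero. At 36 hours, there may simply be too little enzyme to measure.

Take your scoring image after a week of refrigeration. Set up replicates with about 1,000 conidia per spot, matching the agar recipe and depth. After 3 days at 30 °C, outline and image the colonies. Wrap the plates against drying, leave them at 4 °C for 7 days, and image again. Growth stalls, but the enzyme already released continues working outward.

Convert areas to diameters with 2√(A/π). Use colony area for C, and everything inside the outer clearing boundary, colony included, for H. Export both, plus (H − C)/2.

Overlay pilot images from days 3 and 10. Colony outlines should coincide, a known producer should clear beyond its outline, and blank agar should remain opaque. Fine rankings are unvalidated however sharp the camera, so verify important ones in culture supernatants.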